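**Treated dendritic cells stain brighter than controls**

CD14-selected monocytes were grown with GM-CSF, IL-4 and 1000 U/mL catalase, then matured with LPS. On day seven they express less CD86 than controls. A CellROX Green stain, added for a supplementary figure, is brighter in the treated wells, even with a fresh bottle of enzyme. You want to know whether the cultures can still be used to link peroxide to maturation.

**Likely cause:** The brightness may be real. Prolonged extracellular scavenging can raise the intracellular signal by roughly half even as medium peroxide falls. The cells seem to produce more oxidant, although this explanation is unproven.

**Check:** Keep the cultures, and judge the enzyme by supernatant H₂O₂, using Amplex UltraRed with peroxidase. A fall of around a third is compatible with working catalase. Separately, calculate each donor's treated/control ratio of CellROX medians after subtracting each arm's own unstained background. A ratio above one does not mean scavenging failed.

**Resolve:** Before blaming low CD86 on oxidant shortage, add vehicle, MitoQ or DPI to both catalase and control cultures. Start near 20 nM MitoQ and 10 µM DPI, adjusting until the signal falls and cells remain viable. Recovery of CD86 under catalase points to excess intracellular oxidants. A further drop, or a similar drop in controls, suggests oxidant loss.

**Caution:** CellROX does not identify the oxidant. DPI inhibits mitochondrial flavoproteins as well as NADPH oxidases, so it cannot identify the source.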